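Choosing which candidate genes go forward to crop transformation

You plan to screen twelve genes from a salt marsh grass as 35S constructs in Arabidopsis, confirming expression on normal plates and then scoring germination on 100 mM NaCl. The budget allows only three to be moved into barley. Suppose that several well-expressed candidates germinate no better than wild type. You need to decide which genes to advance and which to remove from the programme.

The usual approach is to rank genes by germination and discard the bottom of the list, but this assumes that each transcript stays abundant on salt. A 35S transcript can fall sharply there across independent lines. This is known for willow SmAP2-17 in Col-0 at 100 mM NaCl and probably conceals its benefit. Check your own candidates before cutting any, or you may discard a useful gene.

1. For each candidate, sow at least three independent lines and wild type on control and salt plates, with three biological replicates.
2. Collect RNA at 48–72 hours, matching the germination assay's dose and timing.
3. Perform qRT-PCR against references unaffected by salt. Subtract their mean Ct from the transgene Ct to obtain ΔCt.
4. Add a column to the ranking for retention, calculated as 2^−(salt ΔCt − control ΔCt). One means unchanged and 0.5 means halved. Compare any decrease with the spread among replicates. This column determines which failures you can trust.
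5. If a candidate has lines that keep their expression, try those with the lowest salt ΔCt first.
6. If all its lines lose expression, examine an unrelated reporter with an identical promoter and terminator. Suspect these shared parts if the reporter falls, and the candidate's own transcript if it does not.
7. When the reporter is steady, look for sites complementary to the host's stress-induced microRNAs, alter them synonymously and generate new lines. Test these alongside native lines and wild type under both conditions. Recoding is worth trying, although a microRNA is only a possible culprit and other remedies may work as well. Differences in insertion site, seed batch or baseline expression can also affect the comparison.

Advance the strongest protective candidates. Remove those that fail while keeping their transcript, and hold those that fail while losing it across lines on a separate list for retesting.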